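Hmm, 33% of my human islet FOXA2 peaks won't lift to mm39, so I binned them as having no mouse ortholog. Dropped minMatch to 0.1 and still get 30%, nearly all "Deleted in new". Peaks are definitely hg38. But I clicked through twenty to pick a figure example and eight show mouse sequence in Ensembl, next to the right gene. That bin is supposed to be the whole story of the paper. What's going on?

Your bin probably includes many alignable peaks. "Deleted in new" only means that UCSC's chains lack that interval, so lowering minMatch can't recover it. Aligners anchor and filter matches differently, and each misses regions that another finds.

First check your eight at base level, including 100 bp either side of the summit, since Ensembl could be showing aligned flanks while the peak sits in a gap.

Then query all peaks against an independently built alignment on matching assemblies, such as Ensembl EPO or Cactus (with halLiftover). UCSC's multiz derives from the same chains. Count a peak as alignable if liftOver at 0.1 places it or at least one base aligns to a mouse base in the second source. Confirm that shared placements agree. Rescues can be false, so check gene order and unique mapping back, and repeat with a stricter aligned-base requirement.

Label what fails both "not alignable by either method". That bin could shrink substantially, so redo the paper's analyses on it. Before claiming human gains, check dog or cow to exclude mouse losses, and look for mouse FOXA2 binding between the aligned flanks.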